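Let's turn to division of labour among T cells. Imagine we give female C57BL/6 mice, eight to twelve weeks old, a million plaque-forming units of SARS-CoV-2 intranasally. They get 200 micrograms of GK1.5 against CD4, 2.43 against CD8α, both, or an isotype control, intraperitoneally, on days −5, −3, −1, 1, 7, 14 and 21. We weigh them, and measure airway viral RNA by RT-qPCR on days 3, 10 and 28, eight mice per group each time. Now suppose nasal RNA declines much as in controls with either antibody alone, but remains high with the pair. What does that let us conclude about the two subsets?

One concern is that intraperitoneal antibody might spare airway T cells, or let them rebound, so that a single depletion looks harmless only because it was incomplete. For that to explain your pattern, the survivors would have to clear virus at nearly the normal rate. That is unlikely here. These mice have no established virus-specific resident memory, so the response must come from circulating and lymphoid cells, which these antibodies deplete well, and weekly dosing limits rebound. The same doses also prevent clearance when combined, showing that they remove function that matters in the nose. Flow cytometry with non-competing clones would confirm the extent of depletion.

Viral RNA can also outlast infectious virus, but remnants alone would poorly explain a large, sustained difference confined to the double-depleted group. You would need culture to claim persistent infectious virus specifically.

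You can reasonably conclude that the subsets are functionally redundant for reducing nasal viral RNA in this model: T cells are needed, but either subset can do the job when the other is depleted. That does not mean they use the same mechanism or contribute equally in intact mice, and the lung needs judging from its own measurements.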